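A seaweed chemist would naturally assume that the solid precipitated by calcium is alginate, the gelling polymer being sought. From mild extracts, though, much of it can be other material, and weighing it exaggerates the yield.

Plant physiologists face something similar when they feed leaves labelled carbon dioxide to count the malate engaged in photosynthesis. Malate with other jobs probably becomes labelled as well, raising the final figure. Both totals take in more than their names admit.

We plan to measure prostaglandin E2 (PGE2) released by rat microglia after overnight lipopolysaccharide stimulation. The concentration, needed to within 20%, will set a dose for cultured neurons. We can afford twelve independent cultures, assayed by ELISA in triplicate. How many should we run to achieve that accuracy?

We would be averaging a signal that several substances might produce. Replication shrinks scatter but preserves every unwanted contribution. The ELISA reading is our pellet or labelled malate, and related lipids are the possible extras. Twelve cultures could give a tight interval around an excessive dose.

In activated macrophages, PGE2 ELISAs can read high, probably by detecting other cyclooxygenase products. Findings differ among laboratories, and for microglia this is only a suspicion. So first split a few supernatants between ELISA and liquid chromatography with tandem mass spectrometry. For the latter, add 2–3 ng of deuterated PGE2-d4 per mL before extraction and separate PGD2. Ratios near one would support the kit. Otherwise use mass spectrometry throughout, and calculate replication from its scatter between cultures.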